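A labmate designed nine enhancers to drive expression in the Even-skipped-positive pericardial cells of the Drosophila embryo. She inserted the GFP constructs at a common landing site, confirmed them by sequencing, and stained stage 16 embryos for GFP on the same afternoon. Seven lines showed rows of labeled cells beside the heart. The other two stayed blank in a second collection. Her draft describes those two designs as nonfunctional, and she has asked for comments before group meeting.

Stain the two blank lines for Even-skipped (Eve) together with GFP before calling either design nonfunctional. The draft assumes that these embryos still make the pericardial cells in question. If the cells are absent or have adopted another fate, a good enhancer could give the same picture. Sequencing and the common site control for the construct, while the seven positives show only that the cells exist in those seven lines. The second collection repeated the same ambiguous measurement.

Use mouse anti-Eve and rabbit anti-GFP with well-separated fluorophores on roughly ten stage 16 embryos per line, processing a positive line alongside. Identify the cells by their position flanking the heart, because Eve also marks certain neurons and other tissues. Collect stacks spanning both rows and record both channels for each embryo, taking normal cell number and brightness from the control.

GFP in the Eve-positive pericardial cells makes a line active. Normal rows without GFP justify the sentence, "No GFP was detected in Eve-positive pericardial cells at stage 16." If the rows lack both signals, the line is inconclusive, and the draft should say, "Neither Eve nor GFP was detected at this position, so the cells may be missing or altered and enhancer activity could not be assessed."

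For such embryos, inspect the nerve cord. Eve staining there argues that the antibody worked, whereas an entirely unstained embryo calls for a repeat. A real local absence deserves a second pericardial marker, a nuclear stain, a look at heart morphology and an independent transformant. By itself, it shows neither that cells died nor that the enhancer was responsible.

Finally, present active, inactive and inconclusive lines separately, with embryo counts. Calculate the success rate over all nine designs, since removing unresolved ones would flatter the screen.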